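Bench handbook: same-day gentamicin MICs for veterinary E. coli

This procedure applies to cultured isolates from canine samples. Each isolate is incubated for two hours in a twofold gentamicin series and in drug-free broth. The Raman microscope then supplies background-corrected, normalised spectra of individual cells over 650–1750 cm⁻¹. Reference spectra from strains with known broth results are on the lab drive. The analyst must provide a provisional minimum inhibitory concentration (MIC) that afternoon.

1. Subtract the isolate's same-day untreated mean from each spectrum, and treat the references likewise. This removes strain and day offsets.

2. Never average treated cells or trim their tails. Near the MIC, expect roughly half to respond, some gaining nucleic-acid intensity at the expense of protein and others doing the opposite. Their mean hides the response and inflates the MIC.

3. Train a support vector machine with a radial kernel on susceptible reference cells, with inhibitory doses as "effect" and untreated as "no effect". Responders flank the unchanged cells, so the boundary must curve.

4. Score cells individually and record each tube's majority, so that both kinds of responder count towards the same verdict. Begin with five treated cells and five controls, adding more if subsampling gives inconsistent verdicts.

5. Report the dose at which "effect" takes over. Allow about one doubling of uncertainty, because votes fluctuate just below the MIC.

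6. Before routine use, test unseen days and strains, including resistant ones, against broth dilution. The procedure has had little validation across strains or laboratories.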